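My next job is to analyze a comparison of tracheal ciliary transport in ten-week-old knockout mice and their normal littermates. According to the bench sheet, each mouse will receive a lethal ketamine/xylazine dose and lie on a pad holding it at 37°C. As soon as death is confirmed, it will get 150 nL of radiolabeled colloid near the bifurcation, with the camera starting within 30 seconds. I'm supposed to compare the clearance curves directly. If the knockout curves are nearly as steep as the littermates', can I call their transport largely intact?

When would a steep curve mislead me? It can do so in an anesthetized mouse that is still breathing, where a liquid deposit may leave at roughly four-fifths of the usual speed with no ciliary beating at all. Labs don't all find the same thing, so anyone drawing conclusions about cilia from live scans should test their own preparation.

These mice, however, will be dead before the colloid goes in, and nothing will be moving air through their tracheas. Clearance that depends on breathing will already have stopped. The bodies will be warm and the recording prompt, so working cilia will retain most of their transport. The direct comparison answers the question, and I need no extra group or correction.

I'll convert each recording to percent cleared, 100 × (1 − remaining counts/initial counts), using a region that leaves out the stomach. Then I'll fit the first five minutes and compare slopes between genotypes. If the knockouts keep pace with their littermates, I'll report that their tracheal ciliary transport is largely intact.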